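## Late digests give the more uniform trophoblast cultures

In serial mild trypsin digestion of early-gestation rhesus placental villi, rounds 4–8 give cultures that are over 90% cytokeratin 7 (CK7)-positive, vimentin-negative trophoblasts, against roughly 40% for rounds 1–3. The late pool reportedly also yields many more cells, which attach and survive freezing better.

Stopping early for fear of stromal contamination would cost you this pool. After Percoll separation and a day in culture, vimentin-only (stromal) cells make up about 1% of either pool.

The difference lies in cells carrying both markers, which form roughly half of the attached cells in the early pool but only a few percent in the late one. They are unidentified and could be trophoblasts. With CK7 staining alone, both pools look equally pure.

Trypsin may release tissue layers in order, but this is unproven. Alternatively, the early pool may supply so few healthy cells that a small double-positive or stressed population dominates.

## Run eight rounds and keep the last five

Mince the villi, wash in PBS and digest in trypsin at 37 °C. After each round, collect the supernatant and digest the remaining tissue again.

- For round 1, use 0.1% for 10 min without agitation.
- For round 2, use 0.2% for 10 min without agitation.
- For rounds 3–8, use 0.2% for 30 min each with agitation.

By default, pool only rounds 4–8 as working stock.

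One workable cleanup is to add serum to 10%, pellet the cells (1000 rpm, 5 min, 4 °C) and resuspend in medium. Filter through four layers of gauze and two of nylon mesh, pellet again, and spin on a 30%/65% Percoll step gradient at 1600 rpm for 20 min (the g-forces are unspecified). Wash the interface cells, then plate on collagen or freeze in 10% DMSO.

## Checking your own villi

The late-pool advantage holds for rhesus villi at 52–55 days of gestation, after Percoll and plating. It is unproven for human tissue, other ages or other schedules, so check those first.

Keep both pools from one placenta separate, count viable cells after Percoll, and plate at equal density. At 24 h, stain together for CK7, vimentin and nuclei. If the late pool supplies enough cells and about 90% or more are CK7-positive and vimentin-negative, use rounds 4–8. Otherwise, test rounds separately and pool the best, trying earlier ones first only if the late pool is rich in vimentin-only cells or most cells came out early.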